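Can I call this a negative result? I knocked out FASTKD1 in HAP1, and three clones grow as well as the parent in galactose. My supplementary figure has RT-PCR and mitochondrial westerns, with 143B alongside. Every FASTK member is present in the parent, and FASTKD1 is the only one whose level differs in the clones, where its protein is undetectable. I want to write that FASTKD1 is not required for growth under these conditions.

Yes, that wording fits your evidence.

The time to hesitate is when nobody knows what the starting cells express. Unedited HAP1 can be missing FASTKD2, in which case targeting that gene takes nothing away, and targeting FASTKD1 leaves the cells short of two family members. Findings are mixed across labs, so anyone else reading this should test their own stock beside a positive-control line. They should also retest after editing, since a relative can rise or fall when the target goes.

Your supplementary figure already answers this. The full family was there at the start, you removed one protein, and the others held steady. You have a true single knockout and no reason to change cell lines or restore a paralog.

Analyze it in the normal way. Calculate doubling times from independent growth experiments, show each clone separately, and give the difference from the parent with a confidence interval, so readers can see how large a defect you can exclude. Then state your conclusion for this medium and culture period.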